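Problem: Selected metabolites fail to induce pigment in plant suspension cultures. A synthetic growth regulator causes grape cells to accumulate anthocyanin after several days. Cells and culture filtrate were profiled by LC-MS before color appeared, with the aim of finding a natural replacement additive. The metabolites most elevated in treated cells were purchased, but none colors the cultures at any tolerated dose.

Likely cause: Selection by fold increase favors strong responses whether or not they relate to pigment. It also excludes compounds that leave the cells faster than they are made. Once diluted in the filtrate, these may escape automatic peak detection.

Remedy: Repeat a small profiling run with vehicle, the regulator and an analog that gives no color. Verify that the analog reaches its target, since failed uptake would make it a misleading control. Set aside medium components, then consider cellular losses and gains equally. After ANOVA and Tukey's test, start with compounds for which the regulator differs from both controls and the analog behaves like vehicle. Leave shared responses until last.

Reopen the raw filtrate files and integrate each candidate by mass and retention time with the intensity threshold off. Advance any that increase, without eliminating those that remain invisible. Test the exact compounds across doses for pigment and viability.

Limits: This reasoning rests on sparse evidence from animal cell culture. Depletion may reflect consumption, so check precursor labeling and membrane integrity before reporting secretion.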